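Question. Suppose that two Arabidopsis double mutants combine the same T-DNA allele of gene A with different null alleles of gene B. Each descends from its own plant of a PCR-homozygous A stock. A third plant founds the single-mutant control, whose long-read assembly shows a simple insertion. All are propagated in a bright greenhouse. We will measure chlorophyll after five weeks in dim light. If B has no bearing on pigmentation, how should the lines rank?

Model answer. The comparison treats common ancestry as proof of identical DNA. Yet whenever lines are started from individuals, any variation that the genotyping assay misses can be parcelled out among them, and afterwards travels with the intended differences.

The three lines should tie if their A regions match, but only the control's is known. Both doubles could have inherited extra copies of neighbouring genes. If those caused pallor in dim light, the doubles would agree and seem to prove a role for B. Using two B alleles gives no protection against something linked to A.

A large rearrangement can adjoin an insertion in some descendants of a homozygous stock and be absent from others, probably because the stock was mixed. The evidence is limited to one locus, but neither PCR nor healthy greenhouse growth excludes it. Sequence each double with long reads, assemble its locus separately, and inspect depth for several hundred kilobases either side. Twice the genome median indicates a homozygous duplication. Before crediting B with any difference, rebuild the double with an independent allele of A.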